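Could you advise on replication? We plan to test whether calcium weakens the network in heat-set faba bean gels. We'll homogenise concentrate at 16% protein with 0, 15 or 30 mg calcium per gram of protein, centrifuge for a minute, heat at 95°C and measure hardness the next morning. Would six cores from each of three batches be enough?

Before counting cores, consider that your measure responds to something besides network strength, and that this may vary with dose. Such an error repeats faithfully, so replication only makes it more convincing. In certain brain scans, for example, resizing images to a template inflates scores for small-headed people, however many you scan.

Your equivalent of head size is retained gas. Calcium can set the unheated mixture weakly, holding bubbles despite centrifugation. Whereas pressure shrinks bubbles, heating joins them into voids. Your calcium gels may then be reproducibly softer, probably because of those holes, and you would report network weakening.

Treat batches as your replicates, starting with three, and divide each batch's material among three measurements. Compress some cores, photograph cross-sections at every dose, and measure the storage modulus of set discs at 1 rad/s in the linear range. Add batches if the modulus is too variable to judge. Then analyse all three together, because lower hardness with a stable modulus and more voids points towards defects.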